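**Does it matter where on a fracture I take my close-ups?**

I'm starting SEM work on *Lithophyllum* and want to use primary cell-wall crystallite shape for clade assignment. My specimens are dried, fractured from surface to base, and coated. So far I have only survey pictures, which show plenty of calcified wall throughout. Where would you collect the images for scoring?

**Accepted answer**

Collect them in the hypothallus, which shows the most regular rhomboidal plates. Use either the bottom layer that grew against the substrate or a secondary hypothallus running over a buried conceptacle. Read the outermost wall layer face-on, between filaments, in several cells.

The abundant perithallus, and usually the epithallus, can make the very same specimen look granular and send you to the wrong clade. Grains there don't cancel rhomboids in the hypothallus.

Findings differ between labs, so compare these tissues yourself in a sequenced specimen first.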